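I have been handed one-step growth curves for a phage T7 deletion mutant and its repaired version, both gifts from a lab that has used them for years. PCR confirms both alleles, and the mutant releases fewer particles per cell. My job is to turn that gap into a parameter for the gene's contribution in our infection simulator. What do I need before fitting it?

My parameter would absorb every difference between these phages, and PCR examined one locus. Even a respected lab's pair can differ by a dozen or more protein-altering mutations elsewhere, though how often is unknown. More curves would only repeat their effects.

I will have both assayed lysates sequenced in full, align the reads to one reference, and compare variants and their frequencies. If only the deletion separates them, I can fit. Otherwise, I need a pair rebuilt from one clone, resequenced and remeasured. Meanwhile, I will label the gap a difference between stocks.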